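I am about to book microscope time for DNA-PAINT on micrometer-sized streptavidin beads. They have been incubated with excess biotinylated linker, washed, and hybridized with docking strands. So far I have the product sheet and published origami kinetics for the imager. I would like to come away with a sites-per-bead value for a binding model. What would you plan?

Above all, obtain the value by counting individual binding events across each entire bead. Imagers may find only hundreds of sites on a 1 μm bead, roughly a thousandfold below nominal capacity. That shortfall is documented for just one product, so measure yours.

Use HILO illumination and an astigmatic lens. Aim for n = k_on × c × t near one, starting at 500 pM for 30 minutes with 100 ms frames if k_on is 10⁶ M⁻¹ s⁻¹. A concentration chosen from the product sheet would give almost no events. Dilute if spots overlap.

Locate beads by autofluorescence, isolate clouds with DBSCAN, discard misshapen ones, and report the fraction at background. Join consecutive localizations into events unless they lie farther apart than the mean lateral uncertainty.

Next, simulate event totals E for different site numbers using your on-rate and off-rate, and invert that relation bead by bead. Expect roughly E/n. Verify that halving the movie or changing concentration preserves the answer, and that noncomplementary beads stay much quieter. Report origami-equivalent accessible sites, and model with that same on-rate.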